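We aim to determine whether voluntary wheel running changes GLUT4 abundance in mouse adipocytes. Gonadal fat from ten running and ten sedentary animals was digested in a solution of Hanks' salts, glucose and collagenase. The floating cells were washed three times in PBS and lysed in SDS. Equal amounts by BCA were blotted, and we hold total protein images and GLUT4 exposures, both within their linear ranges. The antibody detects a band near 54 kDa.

The conventional analysis divides each GLUT4 band by its lane's total protein, and we will use it here. That ratio becomes misleading when adipocytes are isolated with bovine serum albumin, which can persist through repeated washing, pad the denominator and create a false band near the target. Our digestion and wash solutions contained none, so there was no added albumin to carry over. We will therefore subtract background, calculate one ratio per mouse, and report the difference between running and sedentary groups with its confidence interval.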